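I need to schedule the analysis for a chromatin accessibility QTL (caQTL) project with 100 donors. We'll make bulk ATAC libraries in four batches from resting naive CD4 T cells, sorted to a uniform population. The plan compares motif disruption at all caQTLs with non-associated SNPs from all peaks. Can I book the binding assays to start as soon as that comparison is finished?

That depends on trusting one aggregate test. Aggregates mislead when they join groups that respond differently, because the quiet groups mask the active one. In a mixed tissue, a factor restricted to one cell type gets lost among unrelated caQTLs. There I'd need time to obtain a single-cell atlas and retest with both caQTLs and controls limited to each type's open regions.

But these libraries contain one cell type in one state. Their peaks already are that type's open regions, and both groups of SNPs already come from them. There are no other lineages' peaks to remove.

So I'll run the pooled Fisher's exact tests, correct across motifs and group the redundant ones. The binding assays can be booked to follow directly.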